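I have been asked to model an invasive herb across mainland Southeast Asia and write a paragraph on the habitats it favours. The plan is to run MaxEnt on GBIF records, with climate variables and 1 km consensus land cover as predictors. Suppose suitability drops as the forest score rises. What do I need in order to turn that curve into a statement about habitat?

Most people would write "avoids forest". But for invasive herbs and shrubs here, predicted suitability mostly falls as herbaceous and cultivated scores rise too. That comes from looking at curves and maps, without a statistical test, yet it makes the reading unsafe, since low scores mean either little cover or disagreeing source maps. I will exclude open water, map each pixel's highest class score and set that beside suitability. I expect many suitable sites where no class scores high. If they concentrate there, my paragraph will report high suitability in uncertain or mixed cover and claim no preference.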